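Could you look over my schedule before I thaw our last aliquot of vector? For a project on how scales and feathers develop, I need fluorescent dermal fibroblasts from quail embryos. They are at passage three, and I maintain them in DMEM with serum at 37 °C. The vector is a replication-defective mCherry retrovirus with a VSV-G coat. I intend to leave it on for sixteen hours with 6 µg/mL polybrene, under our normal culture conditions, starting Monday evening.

Keep that schedule. The thing I check with nonmammalian cultures is whether they grow too cool for the vector. Reptile cells kept around 26 °C can transduce badly unless they spend the infection night at 37 °C. You maintain your quail cells at 37 °C anyway, so there is no mismatch to correct.

On Monday, add the vector and polybrene to subconfluent cells at biosafety level 2 and incubate them as you normally do. On Tuesday morning, swap the inoculum for fresh medium. Count red cells on Thursday or Friday, using an untreated well to judge background.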